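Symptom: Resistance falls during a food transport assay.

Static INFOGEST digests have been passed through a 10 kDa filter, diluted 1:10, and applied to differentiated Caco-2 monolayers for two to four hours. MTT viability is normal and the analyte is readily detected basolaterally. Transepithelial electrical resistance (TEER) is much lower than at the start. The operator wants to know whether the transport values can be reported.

**Likely cause:** Removing intact enzymes does not make a digest harmless to the barrier. Cells can survive while the monolayer leaks, inflating transport values.

**Remedy:** Repeat with a 3 kDa filtrate. Centrifuge the digest at 4,500 × g for 10 minutes, then ultrafilter the supernatant at 4,000 × g for 60 minutes, both at 4°C. Filter at 0.22 µm, store at −80°C, and dilute 1:10 in serum-free, phenol red-free DMEM. Skip acidification, which adds nothing.

**Verification:** Run an identically processed water digest and medium-only controls at each exposure time.

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Accept only conditions where this value and viability both reach 80% of control. If the water digest fails, suspect digestive fluids. If only the food fails, suspect its released compounds. Either calls for more dilution.

**Limits:** Only some foods tolerate 1:5. Check analyte recovery, since larger peptides, protein-bound minerals, and micellar compounds may be retained. Experience across laboratories is mixed, so verify the remedy locally.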